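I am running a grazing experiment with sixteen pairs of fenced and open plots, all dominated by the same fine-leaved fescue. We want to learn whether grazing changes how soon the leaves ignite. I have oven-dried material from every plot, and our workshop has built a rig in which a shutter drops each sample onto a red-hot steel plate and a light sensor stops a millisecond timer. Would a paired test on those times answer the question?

Your dry, hair-thin leaves will be landing directly on red-hot metal. They may flame as they arrive, so the timer would mostly record their fall. A paired test could then miss a real grazing effect, however precise the clock.

Weaken the heating by catching the sample on 2-mm wire mesh about 1 cm over the plate. Adjust it until a thermocouple at the bare mesh shows 370–400 °C, with air rising steadily at 0.1 m/s. Use 0.2 g of leaf in 2-cm lengths. Grasses heated this way over an epiradiator take roughly 1–4 s, but the evidence is narrow and your plate needs its own check.

Film your finest and coarsest samples first. Move the mesh up if either lights immediately, and down if either merely smoulders. Use the same footage to confirm that the sensor detects the first flame and to subtract the fall time.

Keep that geometry for every plot, randomising the order within pairs. If the delays clearly exceed the time a sample takes to settle, apply your paired test to the plot means.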